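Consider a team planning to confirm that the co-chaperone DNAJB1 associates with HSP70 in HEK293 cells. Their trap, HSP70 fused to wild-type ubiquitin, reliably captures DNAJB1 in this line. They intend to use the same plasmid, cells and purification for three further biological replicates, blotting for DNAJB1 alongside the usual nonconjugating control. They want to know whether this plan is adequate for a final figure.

A trap's record of capture applies to the particular bait, construct and cells that produced it. Trouble can arise when that record is borrowed for a relative. In U2OS cells, for example, HSP70 works with wild-type ubiquitin, whereas HSC70 yields almost nothing with it and should be built with the K48R variant. A new bait or cell type therefore warrants comparing both forms. Here, however, the evidence comes from the very construct, line and partner under study. The team should reuse its plasmid and control and run the three replicates as planned.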